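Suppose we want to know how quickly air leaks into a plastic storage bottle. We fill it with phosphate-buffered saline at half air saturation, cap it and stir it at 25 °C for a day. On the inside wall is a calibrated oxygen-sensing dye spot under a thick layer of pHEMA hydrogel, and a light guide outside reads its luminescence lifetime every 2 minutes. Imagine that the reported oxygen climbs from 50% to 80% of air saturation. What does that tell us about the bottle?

A hasty verdict of "sensor drift" would throw away a real leak. You can see why someone might say it. When platinum microelectrodes under thick pHEMA are pulsed every 2 minutes in air-saturated buffer, their signal grows by roughly two thirds in a day with no change in oxygen. That is why we read those electrodes hourly for slow trends. Here we have the same gel, the same interval and a climb of similar size.

But look at how our reading is made. We shine light on a dye and time its glow. The electrode's rise might come from products of oxygen reduction altering the gel, or from pulses activating the platinum, and both explanations need an electrode being driven. Our bottle contains none. So we keep the 2-minute readings and analyse them in the ordinary way.

First, convert each lifetime to oxygen using the spot's calibration. Oxygen quenches the luminescence, so a shorter lifetime means more oxygen.

Second, express each value, C, as a percentage of air saturation, and calculate the deficit, 100 − C. That deficit is what drives oxygen into the bottle.

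Third, plot the natural logarithm of the deficit against time. When entry is proportional to the deficit, the points fall on a straight line.

Fourth, fit that line and reverse the sign of its slope to get the entry rate constant, k. With our imagined numbers, the deficit shrinks from 50 to 20 in 24 hours, so k = ln(50/20)/24, or about 0.038 per hour.

Finally, divide ln 2 by k to get the half-time. We would accept the climb as real and report that this bottle lets in enough oxygen to close half the gap to air saturation every 18 hours.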